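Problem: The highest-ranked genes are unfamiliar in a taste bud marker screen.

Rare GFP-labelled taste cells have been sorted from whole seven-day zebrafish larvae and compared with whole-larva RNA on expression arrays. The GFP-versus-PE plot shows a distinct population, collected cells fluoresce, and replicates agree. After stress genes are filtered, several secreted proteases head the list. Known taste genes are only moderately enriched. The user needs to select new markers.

Likely cause: Digestive cells have been collected too, through autofluorescence or weak reporter expression. Gating, microscopy and replication do not exclude either route.

An exclusive gene's enrichment is approximately (s·x + b)/(r·x + b), with s and r its cell type's shares of sorted and reference RNA, x its expression in that type, and b the array background. Abundant enzymes overwhelm background and approach s/r. A hypothetical 3% share against 0.2% gives nearly fifteenfold, while modest taste transcripts stay closer to one.

To recover markers from existing data:

1. Look up the source tissue of the leading genes. Treat a group of pancreatic products as suspected co-sorting, and flag unfamiliar genes that vary with them between replicates.
2. Let known, taste-restricted genes set the search depth. This is the decisive step, because useful candidates may lie a hundred or more places down. Low enrichment of a broadly expressed gene does not show absence from taste cells.
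3. Review stress-like genes before excluding them, since a real marker can resemble one.
4. Test candidates from the entire interval by whole-mount in situ hybridization. Allow for more than half being inconclusive or staining neighbours. Do not substitute qPCR on sorted RNA, which contains the same contaminants.

To improve later sorts:

1. Pass reporter-negative siblings through the unchanged gate. Their positive-event rate over the transgenic rate estimates the autofluorescent proportion. Narrow the gate if this is appreciable.
2. Inspect transgenic viscera for dim reporter signal, which the negative siblings cannot reveal.
3. Measure chymotrypsinogen, elastase and trypsin by qPCR in a small sort. If they are enriched, cut away the viscera before dissociation or sort on two labels.

These preventive measures are logical but not validated. Judge them by whether enzyme enrichment falls in your next pilot.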